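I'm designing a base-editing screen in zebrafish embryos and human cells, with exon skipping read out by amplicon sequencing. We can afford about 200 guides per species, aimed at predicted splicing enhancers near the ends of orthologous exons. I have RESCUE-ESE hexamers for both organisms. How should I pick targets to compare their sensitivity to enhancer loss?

Most people would target each organism's own hexamers, but the zebrafish set is mostly C-rich and favours amino acids avoided at its otherwise mammal-like exon ends. Poor targets could make fish seem insensitive.

Before ordering guides, compare each list's composition with verified, typically A-rich enhancers. Then rank-correlate its amino acid enrichment with slopes of amino acid frequency against boundary distance, expecting a negative value. If one list fails while the species' slopes agree, target shared or human motifs that pass in both. Pilot these, since they are unproven in fish, and analyse fish-only motifs separately.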